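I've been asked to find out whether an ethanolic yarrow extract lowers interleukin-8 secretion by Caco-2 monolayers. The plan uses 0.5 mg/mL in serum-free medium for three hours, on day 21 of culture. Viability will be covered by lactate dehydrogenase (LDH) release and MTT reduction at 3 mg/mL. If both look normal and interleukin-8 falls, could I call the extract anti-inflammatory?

That argument lets a large dose of something greasy vouch for a small one. But substances that cluster in water can give shrinking responses as their concentration climbs. I remember this from soap-like compounds binding bacterial lipids: the fluorescent signal peaks early and then drops, probably because clusters trap and dim the probe.

My version would be low LDH at 3 mg/mL, with injured cells at 0.5. Injury could itself alter secretion, and I'd be crediting the extract with calming inflammation. So no, I couldn't conclude that.

Ethanolic extracts can give a bell-shaped leakage curve, probably because damaging constituents precipitate at high doses. MTT won't protect me, since it can stay high for three hours in leaking cells. I'll run twofold dilutions from 2 down to 0.06 mg/mL at constant ethanol, and spin cell-free mixtures to see whether absorbance is lost. I'll interpret secretion only if 0.5 mg/mL and every lower dose release under 10% of the full-lysis LDH, after subtracting vehicle.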